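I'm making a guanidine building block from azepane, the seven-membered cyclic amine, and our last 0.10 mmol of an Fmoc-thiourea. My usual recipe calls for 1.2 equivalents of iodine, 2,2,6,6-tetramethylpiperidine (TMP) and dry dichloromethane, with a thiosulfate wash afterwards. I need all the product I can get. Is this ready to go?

Not quite, since two ingredients could consume an intermediate meant for one, and extra consumers shrink each share. That may be why a crowded fungus barely colours in response to a bacterium's diffusing signal, while a sparse one responds clearly. Your carbodiimide would be offered to both azepane and TMP, each a secondary amine, so you risk losing irreplaceable material.

In morpholino couplings, TMP's bulk doesn't stop it from trapping the carbodiimide and forming the major side products. Swap it for N-ethylmorpholine, which cannot give a stable adduct. A large excess improves those couplings without stripping Fmoc. Azepane needs a pilot, so take a tenth of your thiourea and add it last, to amine, iodine and 10–20 equivalents of N-ethylmorpholine. Confirm the product's mass before committing the rest.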